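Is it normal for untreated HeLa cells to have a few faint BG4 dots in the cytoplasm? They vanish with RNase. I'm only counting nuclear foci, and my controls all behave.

Yes, that's normal. BG4 recognizes RNA quadruplexes as well as DNA ones, so a few faint cytoplasmic dots that disappear with RNase are just what you'd expect in untreated HeLa cells.

With your controls behaving, carry on counting within the DAPI mask, using the same threshold for every group. If you use maximum projections, include only the slices through the nucleus so that dots above or below it aren't counted.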